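Dear student,

A few misaligned bases can put a freshwater bacterium in the wrong genus. Close relatives differ so little in their ribosomal genes that small errors in the reference alignment reshape the family tree. Changing the tree-building method won't expose them, because every method reads that alignment.

Similarly, a yeast growing beside a killer strain may show no clearing, no death stain and no drop in colonies, yet respond by elongating. Those assays all ask whether growth or survival suffered. In each example, several apparent witnesses amount to one, which brings me to your experiment.

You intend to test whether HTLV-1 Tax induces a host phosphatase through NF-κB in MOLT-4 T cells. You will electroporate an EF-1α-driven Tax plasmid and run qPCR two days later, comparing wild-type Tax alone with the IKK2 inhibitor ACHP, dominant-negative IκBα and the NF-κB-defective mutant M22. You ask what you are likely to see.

Your arms share the removal of NF-κB as the trees share an alignment, so one complication could sway them all. And like the overlooked elongation, a change in Tax protein would escape your readout. I wouldn't be surprised by three convincing decreases, even if the phosphatase has no need of NF-κB.

The reason is that Tax can become unstable in T cells without NF-κB activity, whichever way you remove it. Neither your promoter nor normal Tax mRNA guarantees the protein. Experience differs among labs, so please measure it by unsaturated western blot in every culture you harvest. Should it fall, prepare uninhibited cells with graded amounts of wild-type plasmid and equal total DNA. Attribute to NF-κB only the shortfall that remains between samples with matching Tax protein.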